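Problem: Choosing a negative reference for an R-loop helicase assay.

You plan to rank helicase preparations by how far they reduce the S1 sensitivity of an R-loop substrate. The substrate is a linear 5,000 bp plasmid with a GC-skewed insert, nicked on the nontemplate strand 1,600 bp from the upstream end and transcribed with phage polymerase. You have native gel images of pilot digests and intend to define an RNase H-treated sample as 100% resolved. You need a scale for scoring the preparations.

On nicked DNA, removing the RNA need not restore the duplex. The displaced strand often peels away and pairs with itself, probably as hairpins. The hybrid protects the template, and its removal can leave a gap of roughly 100–200 nucleotides where S1 breaks the molecule. Your intended reference may thus be the most heavily cut sample, and an effective helicase could rank last if it uncovers the same gap.

Characterize the substrate before setting a scale.

1. Run a DNA folding prediction on the nontemplate sequence after the nick. Strong folding makes forks more likely, although there is no known cutoff.
2. Check that nicking is nearly complete and that the two arms of the linear plasmid resolve.
3. Find an S1 dose that leaves nicked, untranscribed DNA almost untouched.
4. Cross nicking and transcription to make four substrates. Give each buffer, S1, RNase H, or both enzymes.
5. Add the two enzymes simultaneously. Run any sequential digests alongside at several delays, as reannealing may weaken the signal.
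6. Look for a band at the nick distance, 1,600 bp, and a smear at total length minus nick distance minus hybrid length, about 3,200–3,300 bp. Both should be strong only in the nicked, transcribed double digest, with much DNA still full length. S1 alone should mainly clear the slow R-loop smear.

If this pattern appears, abandon the S1 scale. Rank the helicases by loss of the S9.6 supershift, with untreated substrate as zero removal and a fully RNase H-digested sample as complete removal. Treat duplex restoration as a separate question. A vanished bisulfite footprint does not prove it, whereas atomic force microscopy can reveal remaining forks or blobs.

This behavior is documented only qualitatively, for one region in vitro with simultaneous digestion. Poorly folding flaps may reanneal, and the outcome with helicases needs its own check.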